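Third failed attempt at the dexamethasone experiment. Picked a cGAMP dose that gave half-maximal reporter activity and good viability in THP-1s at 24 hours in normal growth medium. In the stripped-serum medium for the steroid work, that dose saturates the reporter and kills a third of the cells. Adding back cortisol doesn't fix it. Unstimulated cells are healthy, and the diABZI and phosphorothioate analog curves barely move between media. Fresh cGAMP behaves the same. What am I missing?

Your cells are probably seeing much more cGAMP in the stripped medium. Normal serum contains ENPP1, which degrades cGAMP during the incubation, so you chose your dose while much of it was disappearing. Charcoal-stripped serum can lack that activity, even though stripping is aimed at small molecules. Most of the dose then survives overnight unless the cells supply active ENPP1, and cortisol won't bring the serum enzyme back. Your controls fit well: diABZI isn't an ENPP1 substrate and the phosphorothioate resists hydrolysis, so neither should shift.

Stripped sera may differ, so check yours. Put your usual dose into both media without cells at 37°C, and sample at 0, 4, 8 and 24 hours. Include normal medium with an ENPP1 inhibitor such as STF-1084 if you can. Stop the reactions with EDTA and measure by LC-MS or a compatible ELISA. Alternatively, skip the EDTA, heat at 95°C for 10 minutes, spin, and test dilutions on your reporter cells in one common medium. I'd expect loss in normal medium and close to the input concentration with stripped serum or inhibitor, so dilute those two as for time zero.

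If decay is the same, look at uptake next. THP-1s import cGAMP largely through SLC19A1, where folates compete, so a different base medium or folate depletion could matter. That is less likely because the analog should shift too, but matching the base medium and restoring folate would test it.

For the next attempt, retitrate cGAMP in the exact steroid medium, after the same preconditioning period and with the same vehicle. Try eight twofold dilutions down from your current dose, read reporter and viability together, and choose the new half-maximal dose. Running that series with and without 100 nM dexamethasone could give you your answer on the same plate. Reserve enough of that serum lot to finish the study.

If you don't need native cGAMP, switching to the phosphorothioate analog is the easiest fix, since you already have its curves. Either way, keep a diABZI arm. Suppression of both agonists would point to an effect at or downstream of STING, while suppression of cGAMP alone would suggest altered uptake or degradation.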